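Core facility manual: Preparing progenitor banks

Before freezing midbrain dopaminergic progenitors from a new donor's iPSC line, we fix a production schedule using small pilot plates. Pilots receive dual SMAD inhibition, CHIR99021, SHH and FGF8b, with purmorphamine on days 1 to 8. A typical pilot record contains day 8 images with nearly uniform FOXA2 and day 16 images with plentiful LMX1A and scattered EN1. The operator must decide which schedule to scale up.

1. Test purmorphamine duration before scaling up. Uniform FOXA2 precedes full midbrain identity, and stopping the agonist at that point can leave an entire bank short of EN1.
2. Set up sister plates with 2 µM purmorphamine on days 1 to 8 or days 1 to 16. Leave other factors alone and fix both on day 16, so that any difference reflects exposure.
3. Repeat for three or more independent differentiations, because the benefit has not been widely replicated.
4. Divide the number of cells staining for both EN1 and LMX1A by total nuclei. This fraction can improve substantially even when FOXA2, LMX1A and OTX2 counts make the plates look identical.
5. Require preserved FOXA2, OTX2 within EN1-positive cells, and little GBX2 or KROX20, so that hindbrain cells are not banked by mistake.
6. Adopt the consistent winner, and only then tune CHIR, so that the two effects remain distinguishable.
7. Mature a test vial and look for EN1 and FOXA2 in TH-positive neurons, since users need a stable identity.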